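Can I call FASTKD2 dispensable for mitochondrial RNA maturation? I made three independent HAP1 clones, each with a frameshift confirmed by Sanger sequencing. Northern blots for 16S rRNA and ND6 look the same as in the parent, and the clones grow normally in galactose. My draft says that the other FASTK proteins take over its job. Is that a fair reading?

Your choice of HAP1 stands out, because some stocks have no detectable FASTKD2 before editing. Findings vary between labs, so test yours. Run RT-PCR and immunoblots for all six members on the parent, including enriched mitochondria on the blots and 143B as a FASTKD2-positive control. If it is absent, your frameshifts removed nothing, and deleting a relative would leave two members missing. In that case, repeat the experiment in an expressing line. If it is present, blot the family in your clones before claiming compensation, since relatives can rise or fall after a knockout.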